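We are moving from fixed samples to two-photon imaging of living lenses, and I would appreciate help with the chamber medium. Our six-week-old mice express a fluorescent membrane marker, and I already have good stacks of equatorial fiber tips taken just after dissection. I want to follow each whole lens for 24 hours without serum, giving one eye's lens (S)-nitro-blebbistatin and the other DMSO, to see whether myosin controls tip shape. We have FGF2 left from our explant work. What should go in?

Put just 1 ng/mL FGF2 in both chambers. The explant dose, about 100 ng/mL, is meant to induce differentiation. In whole lenses, even 5–25 ng/mL further suppresses basal protrusions and crowds the tips, which could hide your drug's effect under any microscope. Leaving FGF2 out produces extra protrusions and stress fibers.

Start nitro-blebbistatin at 40 µM, since fibers look abnormal at 50 µM. These doses have limited, mostly qualitative support, so check that your 24-hour DMSO stacks resemble your fresh ones, with smooth hexagons near the fulcrum and lamellipodia farther back.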